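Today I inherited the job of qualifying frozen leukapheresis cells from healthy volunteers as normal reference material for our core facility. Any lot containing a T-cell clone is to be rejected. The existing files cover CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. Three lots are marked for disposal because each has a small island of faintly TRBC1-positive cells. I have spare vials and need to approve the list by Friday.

I need to restain those lots with TRBC1 and TRBC2 together before anything is discarded. Faint islands are a familiar artefact of staining TRBC1 alone, and they turn up in benign material. For now I will change all three entries to "indeterminate".

Can I reuse the old gates? No, because picking cells for similar TRBC1 intensity guarantees that they look alike. I will take viable T cells, drop the γδ fraction, and search for distinct populations using CD3, CD4, CD5, CD7 and CD8, collecting 200 or more events apiece.

For each, I will calculate TRBC2-positive events over TRBC1-positive events. Anything outside 0.18 to 5.7 counts as restricted, provided the surrounding T cells form two clear clouds. Where surface staining is poor, I will repeat it cytoplasmically. These limits have a narrow clinical evidence base, so I should check them on thawed polytypic controls.

I cannot simply pass the lots either, since a faint island might contain a real clone. If the antibody cannot arrive by Friday, they stay on hold or go for Vβ analysis.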